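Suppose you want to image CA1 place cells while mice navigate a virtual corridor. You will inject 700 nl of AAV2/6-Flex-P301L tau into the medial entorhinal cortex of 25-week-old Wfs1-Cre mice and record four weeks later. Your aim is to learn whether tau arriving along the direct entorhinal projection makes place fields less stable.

**1. Does this mouse line let you assume the dentate gyrus is spared?**

No. Although Wfs1-positive layer II neurons project to CA1, an injection at DV −3.7 mm puts tau in the dentate and gives weaker CA1 labeling. Unstable place fields could then reflect disturbed dentate processing upstream.

**2. Where should you inject?**

Aim for DV −3.3 mm, at AP −4.85 and ML +3.45 mm from bregma. This gives strong CA1 labeling with little in the dentate. Tau still reaches the subiculum, cortex and thalamus, so you cannot call the manipulation exclusive to CA1.

**3. What must you see before implanting the imaging cohort?**

Test both depths with a reporter in a few mice, staining for human tau (HT7), Wfs1 and reelin after four weeks. Add human MAPT in situ hybridization, because Cre in CA1 permits direct viral expression. Go ahead at DV −3.3 if CA1 is labeled, the dentate is largely clear, and mRNA is obvious at the injection site but present in only about 5% of tau-positive CA1 cells.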